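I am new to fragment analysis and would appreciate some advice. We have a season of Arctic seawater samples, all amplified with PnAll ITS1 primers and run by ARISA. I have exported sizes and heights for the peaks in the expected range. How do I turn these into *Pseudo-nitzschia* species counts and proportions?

Sort the peaks by identity first, because these primers also amplify *Fragilariopsis oceanica*, a common Arctic diatom. Its 190 bp product passes your size filter, adding a false species and lowering every true proportion.

Match calibrated sizes to a sequence-verified regional list. Count only confirmed *Pseudo-nitzschia* species, and divide each one's height by their combined height in that sample. Report 190 bp and unidentified peaks separately, since the latter may also be other genera. Recalculate with the unidentified peaks included, and sequence any that would change your interpretation.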